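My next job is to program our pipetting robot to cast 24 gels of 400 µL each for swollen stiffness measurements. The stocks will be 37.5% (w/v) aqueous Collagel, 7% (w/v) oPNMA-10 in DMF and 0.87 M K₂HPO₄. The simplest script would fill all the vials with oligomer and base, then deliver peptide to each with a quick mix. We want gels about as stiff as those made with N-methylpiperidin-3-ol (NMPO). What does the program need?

The main thing it needs is a different order. By hand, briefly mixing peptide into oligomer and K₂HPO₄ gives weaker gels, whereas premixing peptide and phosphate gives stiffness comparable to NMPO. I'll build the script around that premix.

1. I'll have the robot dispense 160 µL of peptide into each flat-bottomed glass vial, followed by 40 µL of K₂HPO₄, giving 174 mM phosphate. I won't accept K₃PO₄ as a replacement, since it makes weaker gels even with premixing.
2. The robot will mix thoroughly for a minimum of 30 s. Concentrated phosphate produces a white precipitate in the peptide, so I'll include a pause to confirm that every vial is clear and to remix any that aren't. I mustn't trim this step to save time.
3. It will then add 200 µL of oligomer and shake for 5 s straight away. The final mixture contains 15% peptide, 3.5% oligomer and 87 mM phosphate.
4. The vials will stand to set. Reaching a storage modulus of 1 kPa takes roughly seven minutes at 20 °C, about three times as long as with NMPO.
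5. I'll dry the gels for two days under ambient conditions and another day at 600 mbar, then give them three days of washing in phosphate-buffered saline before measuring.

The recipe was established for hand casting, so my first run will check it on the robot. I'll cast three premixed phosphate gels, three with peptide added last and three with NMPO, and compare their swollen stiffness. If the sets are alike, either script is acceptable. If both phosphate sets come out weak, I'll go back to the base dose and cure time. If the premixed set is stiffer than the peptide-last set, I'll lock in that script and cast all 24 with it.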